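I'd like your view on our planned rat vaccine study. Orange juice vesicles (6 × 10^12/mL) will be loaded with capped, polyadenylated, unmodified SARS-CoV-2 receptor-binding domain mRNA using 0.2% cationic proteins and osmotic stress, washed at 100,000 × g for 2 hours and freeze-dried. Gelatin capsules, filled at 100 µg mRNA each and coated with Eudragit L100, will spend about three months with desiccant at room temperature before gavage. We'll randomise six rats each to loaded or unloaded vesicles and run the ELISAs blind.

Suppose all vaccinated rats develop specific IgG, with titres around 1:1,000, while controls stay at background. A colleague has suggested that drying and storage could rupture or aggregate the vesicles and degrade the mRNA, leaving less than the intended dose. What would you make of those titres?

The mRNA can be lost at several stages. Unloaded material leaves with the wash, freeze-drying may rupture or aggregate vesicles, storage may cleave some transcripts, and intestinal nucleases will destroy more once the coating dissolves. Dry storage slows hydrolysis considerably, but the intact dose could still be below 100 µg.

Those losses would all tend to weaken the response. RNA fragments and damaged vesicles might stimulate innate immunity, but cannot supply receptor-binding domain antigen. To overturn the conclusion, degradation would have to leave essentially nothing translatable, which conflicts with specific IgG in every vaccinated rat.

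Antibodies against the carrier are another possible source of signal. However, rats given unloaded vesicles remain at background, and there is no particular reason for antibodies against the cationic loading proteins to recognise the viral antigen.

The titres of around 1:1,000 therefore indicate a real antibody response: enough mRNA survived processing, three months of storage and oral delivery to be translated. The colleague's concern bears on potency per microgram and on whether fresh material would do better, but it does not undermine the finding that the stored capsules are immunogenic.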